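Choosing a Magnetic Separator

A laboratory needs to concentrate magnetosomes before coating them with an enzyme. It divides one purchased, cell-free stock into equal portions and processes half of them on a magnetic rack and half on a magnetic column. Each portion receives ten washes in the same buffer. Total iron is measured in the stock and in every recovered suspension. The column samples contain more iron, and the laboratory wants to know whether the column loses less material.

Calculate percentage recovery from the iron measurements, and choose the column if its advantage exceeds the experimental uncertainty. For each portion, recovery equals 100 times the final iron concentration multiplied by the final volume, divided by the mass of iron loaded. Mix each suspension well before sampling, digest it completely, and subtract a reagent blank. Then compare the mean recoveries and their spread across replicates.

More iron does not always mean more free magnetosomes. When particles are extracted from incompletely lysed bacteria, whole cells can persist through magnetic washing. They contribute enclosed crystals together with a large pool of other iron, so a poor extraction can seem to be the most productive. That situation calls for cell counts and a microscopic search of the product before yields are ranked.

Here, however, both separators received the same cell-free stock. There are no bacteria for either device to retain, and so no lysis efficiency to measure or allow for. The iron follows the particles, and a reproducibly higher recovery means that the column loses fewer of them.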